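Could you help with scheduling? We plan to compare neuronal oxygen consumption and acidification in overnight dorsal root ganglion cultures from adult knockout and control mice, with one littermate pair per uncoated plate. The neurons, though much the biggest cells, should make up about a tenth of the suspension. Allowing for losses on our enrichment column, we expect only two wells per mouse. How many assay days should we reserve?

Day-to-day drift would ordinarily be the concern, but pairing on each plate deals with that.

Your calendar rests on removing cells because they are numerous. Numbers can be a poor guide to metabolic output when the rarer cells are far larger. If your glia contribute little, the column could cost you wells and large neurons for almost no benefit.

In overnight adult rat cultures, both rates can be overwhelmingly neuronal without enrichment, probably because of cell size. Mice need their own test, so reserve a pilot first.

Plate unenriched cells of both genotypes. Soon afterwards, rinse the loosely attached neurons out of sister wells, trying several delays and wash counts. Assay everything together next day, and use NeuN and DAPI to verify that neurons left and other cells stayed. Scale each background-corrected washed rate up to the mixed wells' non-neuronal count. If neither could plausibly explain the genotype difference you seek, drop the column, and base the number of days on the variation among mixed-culture pairs.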